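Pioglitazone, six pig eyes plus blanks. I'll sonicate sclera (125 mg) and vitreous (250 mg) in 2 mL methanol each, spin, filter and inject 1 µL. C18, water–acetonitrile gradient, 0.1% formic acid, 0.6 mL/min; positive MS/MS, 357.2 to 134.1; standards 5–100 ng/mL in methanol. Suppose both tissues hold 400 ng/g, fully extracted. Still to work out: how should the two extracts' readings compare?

Let's start with what goes into each tube. At 400 ng/g, we have 50 ng of drug in the sclera and 100 ng in the vitreous. Dividing by 2 mL gives 25 and 50 ng/mL, both comfortably within our calibration range.

Our standards are clean methanol solutions, so we are assuming that the drug ionizes equally well in a tissue extract. That can fail with plasma or fatty tissue, where abundant phospholipids elute with the analyte. Do we have that sort of material? Vitreous is about 99% water, and sclera is mostly water and collagen, with few cells. Methanol and the spin remove most protein and hyaluronan, while salts leave the C18 column well before pioglitazone. Our 1 µL injection also represents only about 0.06 mg of sclera or 0.11 mg of vitreous. To erase the difference, we would need the vitreous response suppressed by nearly half relative to sclera, which is implausible with such dilute, lean extracts. Spiking our blank extracts would confirm that any effect is small.

We are also assuming that the liquid volume stays at 2 mL, although tissue water mixes with the methanol. Vitreous adds about 0.25 mL and sclera roughly 0.09 mL. That gives us 100 ng in 2.25 mL and 50 ng in 2.09 mL, lowering the concentrations by about 11% and 4%. It is worth including in the calculation, but it barely changes the comparison.

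So we expect the vitreous extract to read nearly twice the scleral one, roughly 44 against 24 ng/mL, simply because we took twice as much tissue. Once we multiply by extract volume and divide by tissue mass, both should come back near 400 ng/g.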